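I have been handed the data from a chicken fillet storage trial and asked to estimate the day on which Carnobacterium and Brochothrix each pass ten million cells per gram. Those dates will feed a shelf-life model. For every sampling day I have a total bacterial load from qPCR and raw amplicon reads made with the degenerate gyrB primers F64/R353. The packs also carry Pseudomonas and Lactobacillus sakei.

Each load will be a proportion multiplied by the total, so any error in my proportions moves the dates. My instinct is to count only gyrB, since it is single-copy. But these primers also amplify its paralogue parE in Firmicutes, and that product makes up about 80% of Brochothrix reads and 70–95% of Carnobacterium reads. L. sakei would lose only about a third of its count, and Pseudomonas none. My two targets would look too scarce and cross the threshold too late.

I will therefore build references for both genes, labelled by species, and assign reads against them together. For each day, I will calculate:

Species load = total load × (its gyrB + parE reads) / (all gyrB + parE reads).

Should I halve the two-gene species? No, because summing does not generally inflate them, and halving would bring back an undercount.

I will interpolate the crossing days from the log loads. The estimates remain semiquantitative, and Brochothrix can read far too low even after summing, so I want species-specific qPCR on samples around each crossing before anyone uses the dates.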